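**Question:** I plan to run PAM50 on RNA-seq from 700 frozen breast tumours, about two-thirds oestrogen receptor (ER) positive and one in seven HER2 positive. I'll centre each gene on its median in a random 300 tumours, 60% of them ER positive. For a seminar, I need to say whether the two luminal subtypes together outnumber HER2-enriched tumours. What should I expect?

**Best answer:** Your labels will all rest on one random draw, and a single run can't show how much another would change them. That matters for cases sitting almost midway between categories. PAM50 has many, so expect about 5% of calls to differ with a fresh subset, even a large one.

Now set that against your question. Five per cent is about 35 tumours. With your receptor mix, luminal calls should make up over half the cohort and HER2-enriched calls well under a quarter, a gap of more than 200. Even if every switch went from luminal to HER2-enriched, the gap would close by only 70.

Expect the luminal group to be much the larger. Use your median reference, classify once and report the ranking.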